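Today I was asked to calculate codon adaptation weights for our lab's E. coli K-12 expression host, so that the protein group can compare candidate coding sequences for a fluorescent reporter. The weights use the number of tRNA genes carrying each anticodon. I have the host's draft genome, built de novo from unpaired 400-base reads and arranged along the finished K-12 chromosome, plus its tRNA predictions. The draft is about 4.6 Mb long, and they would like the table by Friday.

Before I tally anticodons, I need to know which genes this draft could contain. It probably holds only around 46 of the reference's 86 tRNAs, despite its length. Long repeats interrupt assembly, and short leftover contigs get dropped during ordering. A tandem array tends to vanish entirely, and most tRNAs within rRNA operons go as well. Raw counts would therefore make some well-supplied codons look poorly served. Doubling everything wouldn't fix that, since the losses are uneven across anticodons.

My steps will be these:

1. Run one predictor on both reference and draft.
2. Mark reference tRNAs in rRNA operons and in repetitive arrays roughly a read long or longer.
3. Subtract every marked gene, leaving no representative, to approximate what the draft should show. A few may survive.
4. Check that the absences coincide with contig breaks, and investigate any in unique sequence.
5. Use reference copy numbers for the unresolved loci when calculating weights, and label them as assumed.

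Extra depth would leave the same holes. If the group needs those copy numbers confirmed, I'll request reads that span the repeats.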